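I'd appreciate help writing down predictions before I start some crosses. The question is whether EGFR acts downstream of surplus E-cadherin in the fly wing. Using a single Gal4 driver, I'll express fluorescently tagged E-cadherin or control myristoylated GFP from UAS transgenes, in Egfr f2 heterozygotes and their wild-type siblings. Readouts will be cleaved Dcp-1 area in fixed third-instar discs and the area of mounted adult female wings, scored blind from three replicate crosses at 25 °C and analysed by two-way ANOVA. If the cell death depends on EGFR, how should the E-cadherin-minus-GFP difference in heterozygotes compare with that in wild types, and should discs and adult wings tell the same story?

Egfr f2 is a loss-of-function allele, so heterozygotes should have roughly half the receptor. Signalling probably falls by less than half, since these flies develop almost normally. If surplus E-cadherin saturates the death response, that reduction could go unnoticed, so absent suppression would not exclude EGFR.

Reduced EGFR might also lower E-cadherin itself, mimicking downstream rescue. However, Gal4 drives the transgene independently of its normal regulation. As a rough illustration, a 10% fall from threefold normal levels removes only 15% of the surplus, whereas halving the surplus requires a 33% fall. That much is unlikely from one lost Egfr copy, and tag fluorescence in the same discs provides a check.

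Timing also separates the readouts. Dying cells are cleared within hours, whereas adult area integrates days of death and compensatory growth. With cells doubling roughly every 10–12 hours, compensation can blunt the size defect, but should not reverse it.

If death depends on EGFR, the E-cadherin-minus-GFP difference should be smaller in magnitude in heterozygotes: less positive for Dcp-1 area and less negative for wing area. This should appear as a genotype-by-transgene interaction. Discs and wings should both show partial rescue, though not necessarily by the same percentage.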